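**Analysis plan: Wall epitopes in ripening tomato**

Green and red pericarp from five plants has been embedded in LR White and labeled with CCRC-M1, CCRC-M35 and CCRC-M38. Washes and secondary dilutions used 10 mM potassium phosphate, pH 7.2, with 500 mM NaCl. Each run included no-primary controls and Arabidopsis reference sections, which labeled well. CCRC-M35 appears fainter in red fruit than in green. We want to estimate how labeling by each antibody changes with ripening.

A rushed report would equate fainter labeling with less polymer, although these images measure only accessible epitopes. Faintness can also be an artifact when rat LM or JIM antibodies are washed in 500 mM NaCl, and limited experience supports 100 mM for those series. Our panel consists entirely of mouse CCRC antibodies in their customary buffer, so we will use the existing images and the standard analysis.

1. We will verify that exposure was constant for each antibody and exclude saturated fields.
2. We will outline walls in equivalent pericarp layers, using coded images.
3. We will subtract the mean wall intensity of no-primary controls at the same stage, since autofluorescence can change during ripening.
4. We will average sections to obtain one value per plant, stage and antibody.
5. We will report the paired differences between red and green fruit with confidence intervals, along with the buffer composition.

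A decline in CCRC-M35 signal will be described as a decline in its accessible rhamnogalacturonan I epitope.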